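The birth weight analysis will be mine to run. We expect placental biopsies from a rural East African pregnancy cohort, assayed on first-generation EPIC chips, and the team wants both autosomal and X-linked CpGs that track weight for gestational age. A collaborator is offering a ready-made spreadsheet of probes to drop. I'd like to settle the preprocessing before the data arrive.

I can't judge that spreadsheet by its length. Polymorphic lists can be thorough on the autosomes and thin on the X, and if this one was copied from Chen's 2013 list for the 450K, it has nothing there at all. Older SNP references seem the best explanation for much of the variation, so I'll ask which release was used.

Then I'll separate the polymorphic entries from the cross-reactive ones, which could otherwise hide a gap, look up their chromosomes in the manifest, and count. Something like 170–250 on the X is what a recent annotation gives above 1% minor allele frequency. A near-empty Y is normal.

Even a good list may miss variants in these families, whose ancestry is underrepresented in the databases. That makes an additional UMtools screen of our raw fluorescence worth considering.

The list comes first, though. I'll use the spreadsheet if its reference is recent and its X total is about right. If the release is old, or the total is nil or a few dozen, I'll replace it with Zhou 2017 and count once more before looking for X-linked markers.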